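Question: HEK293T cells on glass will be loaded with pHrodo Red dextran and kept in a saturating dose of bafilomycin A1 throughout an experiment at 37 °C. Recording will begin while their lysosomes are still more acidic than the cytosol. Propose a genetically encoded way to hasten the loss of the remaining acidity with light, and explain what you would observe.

Model answer: The natural choice is a proton-conducting channel, which raises the question of whether anything will counteract the leak. Where an electrogenic pump is active, releasing charge can let it outrun the loss. This probably explains why ChR2 acidifies lysosomes in untreated HEK293T cells, where raising pH calls for NpHR3.0 and 594 nm light.

That reversal requires working V-ATPase. Here bafilomycin blocks it throughout, so no extra pumping is available, and there is still a gradient for protons to run down. ChR2 alkalinises lysosomes under these conditions.

Express lysosomal ChR2, record a baseline, and stimulate at 488 nm. Plot background-subtracted pHrodo fluorescence relative to its starting value. Because pHrodo dims as pH rises, the signal should fall faster in the light than it did beforehand.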